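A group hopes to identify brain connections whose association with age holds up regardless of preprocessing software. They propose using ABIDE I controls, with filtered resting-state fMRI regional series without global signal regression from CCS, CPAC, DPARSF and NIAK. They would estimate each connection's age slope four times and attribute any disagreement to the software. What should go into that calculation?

Ordinarily one compares slopes across files labelled "filtered", but here NIAK's equal its unfiltered series, and only the other three are band-passed. Slopes come from correlations, which depend on the frequencies retained. Hence disagreement with NIAK = pipeline contribution + filtering contribution. To locate the second term, subtract each pipeline's two variants, where zero means no change, and inspect spectra for a sharp drop above 0.1 Hz. Matching eliminates that term, but leaves NIAK's much weaker connectivity in ABIDE I, which awaits explanation. Estimate all four slopes from unfiltered series.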